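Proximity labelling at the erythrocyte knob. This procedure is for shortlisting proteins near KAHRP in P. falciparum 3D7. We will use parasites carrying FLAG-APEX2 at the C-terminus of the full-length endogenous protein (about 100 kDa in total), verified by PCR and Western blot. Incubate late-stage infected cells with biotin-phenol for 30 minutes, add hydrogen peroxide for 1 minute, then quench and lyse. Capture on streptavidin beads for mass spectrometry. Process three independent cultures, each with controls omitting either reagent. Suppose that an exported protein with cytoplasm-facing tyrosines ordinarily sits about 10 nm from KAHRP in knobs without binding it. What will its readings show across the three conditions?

The protein should be clearly enriched in the complete reaction across the three cultures, and at background or undetected when either biotin-phenol or peroxide is omitted.

APEX2 uses peroxide to convert biotin-phenol into short-lived radicals that react with exposed tyrosines within roughly 20 nm. A protein 10 nm away, with tyrosines facing the same erythrocyte cytoplasm, is within reach and need not bind KAHRP. Without biotin-phenol there is no label to attach, and without added peroxide very few radicals form, so both controls should show mainly nonspecific bead binding.

Could the tag disturb the knobs enough to remove this neighbour? It would have to prevent KAHRP export or assembly, which is unlikely here. The fusion retains the N-terminal export signals and all the regions that bind the membrane skeleton, is expressed from the native locus, and adds a compact domain of about 28 kDa at one end. Small shifts in spacing would still leave the protein within labelling range. Shortlist it as a KAHRP neighbour, without implying direct binding.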